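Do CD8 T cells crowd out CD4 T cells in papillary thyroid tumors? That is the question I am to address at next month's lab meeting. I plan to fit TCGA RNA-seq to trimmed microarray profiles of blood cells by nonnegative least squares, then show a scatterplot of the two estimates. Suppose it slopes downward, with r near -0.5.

Calling that displacement would mistake a probable fitting artifact for biology. A few hugely expressed genes are likely tipping signal between the similar references.

Since r is at or below -0.3, I should take every tumor's top remaining signature gene, drop the entire set from all tumors and references, and refit, repeating until r is above -0.3. Subset markers must survive.

This workaround isn't proven to increase accuracy, and the endpoint is selected, so it confirms nothing. My slide will show the dropped genes and both correlations, and any displacement claim will wait for staining.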